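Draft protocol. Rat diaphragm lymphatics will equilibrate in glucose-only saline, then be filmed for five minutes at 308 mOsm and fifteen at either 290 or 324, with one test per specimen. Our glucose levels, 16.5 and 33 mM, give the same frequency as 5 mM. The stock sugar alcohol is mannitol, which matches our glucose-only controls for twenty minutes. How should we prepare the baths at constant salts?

Comments. Carryover between challenges is no concern, since each specimen receives only one. The customary method does introduce a filler in quantity, and a filler's slight activity can then become a sizeable bias. With sorbitol, which slows these vessels by itself, dose and osmolarity become confounded.

That requires a filler that alters frequency during the exposure. Yours is mannitol, and your total exposure is twenty minutes, the period over which it preserves frequency in this tissue. Ordinary partial replacement of glucose will work.

1. Prepare one base containing 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose, at pH 7.4.
2. Add 1, 16.5 or 33 mM mannitol, and confirm about 290, 308 or 324 mOsm.
3. Record at 37°C as drafted, with the usual time-matched controls.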